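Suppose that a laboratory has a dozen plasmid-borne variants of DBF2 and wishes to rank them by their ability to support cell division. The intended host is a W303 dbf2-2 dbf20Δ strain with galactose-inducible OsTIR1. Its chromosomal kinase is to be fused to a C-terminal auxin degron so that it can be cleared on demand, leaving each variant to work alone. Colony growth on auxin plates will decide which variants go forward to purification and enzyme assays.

The usual approach is to tag the host directly and trust the degron to be inert until induced, but here the tag alone kills. With Dbf20 absent, dbf2-2 tolerates neither three miniAID repeats nor one, even on medium lacking galactose and auxin. A rare surviving host may be mistargeted or suppressed, and could make an inactive variant appear functional.

A dependable ranking starts with a defined bypass. CDC14-TAB6-1 is dominant and relaxes the nucleolar anchoring of Cdc14, which Dbf2 ordinarily helps to overcome. The rescue is partial in a useful way: cells with three repeats grow well, yet stop multiplying when the fusion is degraded.

First, introduce CDC14-TAB6-1 by mating or integration and confirm its sequence. Second, integrate 3×miniAID-kanMX at dbf2-2, recovering cells at 25°C on YPD with G418, and establish that the original mutations are intact. Third, test these clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose plates with or without 0.1–0.25 mM auxin. Accept clones that fail solely under galactose plus auxin. Fourth, freeze independent hosts with a record of their markers and any remaining wild-type CDC14. Fifth, measure depletion over time by western blot at the assay temperature, since residual Dbf2-2 could assist a weak variant.

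Only then introduce the plasmids, including empty vector and wild-type DBF2 in the same host. Hold temperature, sugar and auxin constant, and match cell-cycle stage for any biochemical comparison. Examine budding, DNA content and lysis too, because cells can rebud without going on to form colonies.

The resulting order describes function when Cdc14 release is already assisted. A variant that scores well might be inadequate in an ordinary CDC14 cell, and a defect confined to Cdc14 release could be masked. That qualification should accompany the variants chosen for purification.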